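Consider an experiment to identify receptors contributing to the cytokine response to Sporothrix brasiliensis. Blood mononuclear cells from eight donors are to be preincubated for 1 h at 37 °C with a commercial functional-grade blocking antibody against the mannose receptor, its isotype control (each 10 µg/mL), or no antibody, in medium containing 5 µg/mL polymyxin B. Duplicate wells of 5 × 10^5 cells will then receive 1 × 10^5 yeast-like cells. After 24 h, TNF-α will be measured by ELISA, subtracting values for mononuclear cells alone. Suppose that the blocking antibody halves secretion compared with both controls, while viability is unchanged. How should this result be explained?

The Sporothrix wall exposes mannose-containing glycoconjugates, so recognition by the mannose receptor is a plausible contributor to TNF-α release. The isotype control accounts for general effects of immunoglobulin, including Fc receptor engagement, and unchanged viability excludes cell loss as the explanation.

One concern is lipopolysaccharide in the blocking antibody, since contamination can differ between it and the isotype preparation. However, endotoxin would ordinarily raise TNF-α, masking inhibition. To halve the response, it would have to induce substantial tolerance, yet it arrives only an hour before the fungus, and any TNF-α it triggered would accumulate in the same supernatant. Functional-grade antibodies also contain very little endotoxin, and 5 µg/mL polymyxin B should neutralise such traces. Contamination is therefore a poor explanation for a decrease of this size.

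A second concern is whether enough receptor is present. Freshly isolated monocytes express little mannose receptor compared with macrophages, which would matter greatly in a very brief assay. Here, expression can rise during 24 hours of culture, with antibody available to bind newly displayed receptor, and small dendritic cell populations may also contribute. Binding might additionally alter receptor signalling as well as obstructing fungal ligands, but an established blocking reagent makes interference with recognition the more economical explanation.

The result is best explained by the mannose receptor contributing to the TNF-α response of human mononuclear cells to S. brasiliensis yeast-like cells, probably through recognition of wall mannose structures in cooperation with other receptors. The remaining secretion may reflect incomplete blockade or pathways such as dectin-1 and Toll-like receptors. Because these pathways interact, a 50% reduction shows substantial dependence on the mannose receptor without assigning it exactly half of the signalling.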